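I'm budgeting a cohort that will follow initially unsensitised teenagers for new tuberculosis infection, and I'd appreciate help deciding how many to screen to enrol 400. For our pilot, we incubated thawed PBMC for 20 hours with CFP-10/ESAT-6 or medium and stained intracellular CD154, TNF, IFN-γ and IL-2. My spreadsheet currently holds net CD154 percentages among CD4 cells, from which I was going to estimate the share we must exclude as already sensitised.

Estimate that share from the cytokine data before setting a budget. In this type of assay, net CD154 can be positive in a large fraction of unsensitised teenagers, since high background leaves substantial noise and stimulation may add non-specific activation. You could pay for needless screening and turn away eligible volunteers.

1. Return to the files and count CD4 cells with any of TNF, IFN-γ or IL-2, along with total CD4 cells, in both wells.
2. Test each pair using the MIMOSA mixture model, or one-sided Fisher's exact tests with Benjamini–Hochberg correction.
3. Classify someone as sensitised only when the false discovery rate is at most 0.01 and the antigen well reaches triple the medium frequency.
4. With sensitised fraction p, screen 400/(1 − p), plus an allowance for refusals. If p were 0.2, that would be 500.

These criteria overlook some weak responses, so allow a margin and confirm eligibility by interferon-gamma release assay. Other groups have had mixed results with CD154, so first compare both flow readouts in local teenagers known to be positive or negative on that assay.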